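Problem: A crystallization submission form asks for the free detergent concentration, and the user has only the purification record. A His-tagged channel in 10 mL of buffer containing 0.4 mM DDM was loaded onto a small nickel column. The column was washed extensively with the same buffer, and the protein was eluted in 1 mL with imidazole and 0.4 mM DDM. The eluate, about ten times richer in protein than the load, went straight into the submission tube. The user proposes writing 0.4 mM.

Diagnosis: Check how the volume was reduced. The buffer recipe becomes an unreliable guide when a sample is concentrated against an ultrafiltration membrane. Free detergent may then accumulate or pass through, depending on the device and the starting concentration, and comparing micelle mass with the cutoff will not tell you which. Dilute DDM, for example, builds up in 30 kDa polyethersulfone units but hardly at all in 50 kDa ones.

This channel was concentrated by binding to resin and eluting in a smaller volume. No ultrafiltration membrane was involved. The extensive wash equilibrated the column with 0.4 mM DDM, and the elution buffer contained the same concentration, so the proposed value is sound.

Action: Enter 0.4 mM as the free DDM concentration. Do not multiply by ten or apply a retention factor. If the facility also wants total detergent, add the portion bound to the channel, as you would for any membrane protein. The sample can be submitted as it is.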